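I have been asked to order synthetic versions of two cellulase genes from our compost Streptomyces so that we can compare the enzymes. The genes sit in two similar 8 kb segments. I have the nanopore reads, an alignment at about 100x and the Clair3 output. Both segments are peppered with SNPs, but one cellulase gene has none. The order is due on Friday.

The obvious move is to order the reference sequence for that gene. But segments this similar and this variable can exchange reads, hiding SNPs without denting depth, so I could buy the wrong enzyme. I'll look for split base counts in both copies, then count the reads reaching well into unique flanks and derive each gene from those alone. I'll also try Medaka with the matching model, checking it against those reads because its track record here is short. The order waits until each copy gives an unmixed consensus.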